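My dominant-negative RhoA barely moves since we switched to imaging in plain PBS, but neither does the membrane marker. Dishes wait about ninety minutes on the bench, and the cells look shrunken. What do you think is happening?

Your cells are most likely sick or dying from ninety minutes in plain PBS. Because the membrane marker has stopped too, the immobility tells you nothing about dominant-negative RhoA.

Plain PBS has no glucose, calcium or magnesium, so cells run down their energy, lose adhesion and retract. Cooling to room temperature slows diffusion further, and evaporation from a small volume can make the buffer hypertonic. If you use TIRF, the membrane may also have lifted out of the illuminated layer, leaving you tracking debris on the glass.

For the next session, I would do the following:

- Go back to your previous medium, or use phenol red-free medium with 20 to 25 mM HEPES at pH 7.4. If background was the reason for switching, try FluoroBrite or HEPES-buffered HBSS containing calcium, magnesium and glucose.
- Leave dishes in the incubator and change each into warm imaging medium just before use.
- Image at 37 °C with a lid on, allow five to ten minutes to settle, and finish within about thirty to forty-five minutes.
- Check the membrane marker first, and proceed only if it moves at its usual rate.

To confirm the cause, image the marker in a fresh dish in warm medium, then in PBS immediately and after 30 and 90 minutes. A gradual decline points to the wait in PBS. Shrinkage within a minute or two suggests the buffer is too concentrated, perhaps from a wrongly diluted 10x stock, so remake it or check that it is about 280 to 300 mOsm/kg.

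If the marker is still immobile in healthy, well-spread cells, look for similar spots on bare glass and check the focus, frame interval and tracking settings. If only the RhoA cells still look abnormal, shorten or lower expression, since prolonged RhoA inhibition itself alters shape and adhesion.

I would exclude the PBS sessions and repeat them, including any controls collected that way.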